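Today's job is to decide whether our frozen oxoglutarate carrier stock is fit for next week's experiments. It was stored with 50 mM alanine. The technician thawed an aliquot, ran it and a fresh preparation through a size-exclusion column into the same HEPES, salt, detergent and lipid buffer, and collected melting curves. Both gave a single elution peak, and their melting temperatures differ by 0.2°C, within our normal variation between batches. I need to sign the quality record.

Could the alanine be flattering the frozen sample? As little as 10 mM alanine or glycine can nudge a carrier's Tm upward by roughly 0.5–1°C, whatever its substrate. If I were adding either to the capillaries and claiming recognition, I would have to test unrelated carriers as well.

However, that effect needs the amino acid to be present during heating. The column separated free alanine from the protein, and both samples were measured in the same final buffer. I can compare them directly.

I will overlay the elution profiles and look for material at the void volume. Then I will confirm that the protein concentrations were similar and that each melt has one clear transition of comparable size. Last, I will record Tm(frozen) − Tm(fresh) beside our normal batch variation.

The reported difference is already within that range, so if the traces are clean, I will pass the stock as having retained its thermal stability. Anyone using it for transport work can run the usual activity control after reconstitution.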